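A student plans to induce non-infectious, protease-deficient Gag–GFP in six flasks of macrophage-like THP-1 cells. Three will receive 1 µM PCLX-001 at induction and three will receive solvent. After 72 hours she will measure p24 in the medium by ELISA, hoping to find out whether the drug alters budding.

**1. What will her ELISA suggest?**
It will suggest more budding, because p24 roughly triples. Particle release actually becomes undetectable.

**2. How can both be true?**
ELISA also counts antigen outside particles. The excess is likely soluble Gag that never assembled, though its route out of the cells is unknown.

**3. What should she measure instead?**
She should clear the medium, ultracentrifuge it through 20% sucrose and blot the pellets for Gag. After confirming recovery in treated medium spiked with control supernatant, she should judge budding from those bands.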